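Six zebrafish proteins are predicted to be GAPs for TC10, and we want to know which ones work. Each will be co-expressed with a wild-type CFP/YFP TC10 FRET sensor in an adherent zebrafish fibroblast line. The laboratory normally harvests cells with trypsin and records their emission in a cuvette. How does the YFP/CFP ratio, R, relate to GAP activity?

R rises with the GTP-bound fraction, so a GAP can lower it by at most R_sensor-alone − R_inactive-mutant. Trypsinization alone can take TC10 from nearly fully active to baseline, shrinking that difference to zero and hiding real GAPs.

It follows that GAPs should be measured in attached cells, while low-starting detached cells suit GEF screens. The effect is established only for overexpressed TC10 in HEK293T cells, so check your fibroblasts both ways. Using identically prepared mutant sensors, calculate (R − R_inactive)/(R_active − R_inactive) for sensor alone. Values near one leave room for GAPs.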